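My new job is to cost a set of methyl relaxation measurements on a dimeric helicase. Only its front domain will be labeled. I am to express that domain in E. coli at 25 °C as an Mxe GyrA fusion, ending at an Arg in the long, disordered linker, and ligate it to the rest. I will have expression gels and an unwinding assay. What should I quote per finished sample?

Normally I would accept Arg from the cleavage table and price by expression level, but that counts protein I may never recover. Arg, Lys and Gln junctions often lose about half before harvest. I would also be overlooking Gly, which gives good fragment yields despite its reputation.

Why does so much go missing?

The fusion cleaves inside the bacteria, so the freed domain never becomes thioester on my column. What makes one junction leakier is unsettled. The surrounding sequence could be responsible, since sites with the same final residue can differ about fourfold. I therefore can't assume that swapping in Gly will fix it.

The pattern comes from one protein's flexible linker, and labs get different results, so I need helicase numbers. I'll express several junctions unlabeled, including Gly beside the native Arg version, and check intact fusion on gels. Then I'll release with MESNA, ligate at matched concentrations and test unwinding.

I'll pick the junction with the most active ligated helicase per liter and base my quote on that yield.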